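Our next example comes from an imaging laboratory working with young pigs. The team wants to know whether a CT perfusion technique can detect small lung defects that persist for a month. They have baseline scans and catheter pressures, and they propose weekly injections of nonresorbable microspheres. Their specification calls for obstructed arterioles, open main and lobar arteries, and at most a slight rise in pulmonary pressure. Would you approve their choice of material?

You should. Microspheres disappoint when the goal is severe hypertension from lasting central obstruction, because they pass through the large arteries and settle far downstream. That is when you would turn to 15 cm silk strands, which plug the large vessels. But this team wants those vessels open and has no need for high pressure. Peripheral lodging gives them exactly the lesion they hope to image. They should choose spheres sized for the target arterioles, dose in increments while watching the hemodynamics, and scan as planned.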